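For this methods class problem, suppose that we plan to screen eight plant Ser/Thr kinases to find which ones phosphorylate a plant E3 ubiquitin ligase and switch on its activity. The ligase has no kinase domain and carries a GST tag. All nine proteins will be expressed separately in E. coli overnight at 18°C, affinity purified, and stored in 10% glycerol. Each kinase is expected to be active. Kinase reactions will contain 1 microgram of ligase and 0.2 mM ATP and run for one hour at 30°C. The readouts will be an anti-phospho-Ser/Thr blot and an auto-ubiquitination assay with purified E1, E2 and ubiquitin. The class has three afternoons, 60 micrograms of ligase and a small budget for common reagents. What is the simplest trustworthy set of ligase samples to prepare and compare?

My starting point is eight kinase reactions and one ligase sample given ATP without kinase. That works if the ligase starts unphosphorylated and any new signal belongs to it.

Could it phosphorylate itself? It has no kinase domain, so no. Could the plant kinases reach it during expression? They are made separately. Could E. coli phosphorylate it? I can't exclude that, because the bacterium has Ser/Thr kinases of its own. Substantial modification is unlikely, but it could leave the ligase already active and hide a real activator. An untreated control would not distinguish that from antibody background and intrinsic activity, whereas a phosphatase-treated aliquot cheaply would.

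Could a new band be something else? Active kinases often phosphorylate themselves, and one might migrate near the ligase, so I need lanes without ligase. GST dimerization might raise basal ubiquitination, but the tag is present throughout, and an early time point should leave room to see an increase. ATP carryover is matched by the no-kinase control.

Material is not limiting. Eight kinase samples, one control and a phosphatase and mock pair make 8 + 1 + 2 = 11 samples. At 1 microgram for each of two readouts, in duplicate, that is 11 × 2 × 2 = 44 of our 60 micrograms.

I would prepare those eleven. On the first afternoon, I would compare lambda phosphatase-treated and mock-treated ligase in both assays. If treatment lowers the phospho-signal or changes activity, I would dephosphorylate the screening stock on glutathione beads and wash the phosphatase away. The second afternoon is for the eight kinase reactions and the ATP-only control, with ligase-free kinase reactions alongside, and the third is for finishing the blots.

A hit must increase both ligase phosphorylation and auto-ubiquitination over the no-kinase control. I am fairly confident that the starting ligase will prove essentially unphosphorylated, though I cannot predict which kinases, if any, will activate it.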